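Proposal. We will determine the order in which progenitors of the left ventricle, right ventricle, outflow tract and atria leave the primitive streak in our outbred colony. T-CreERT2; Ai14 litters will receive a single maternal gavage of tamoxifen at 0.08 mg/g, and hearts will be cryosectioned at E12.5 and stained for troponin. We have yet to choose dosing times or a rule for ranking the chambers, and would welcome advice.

Review. This aim infers a sequence from a mark that every group acquires through the same promoter. The amount of marking is a poor guide to order if that promoter changes strength while the inducer is still around, because well-equipped latecomers can overtake their predecessors.

T is weaker at mid-to-late streak stages than at the no-bud and early-bud stages just hours afterwards, and one gavage covers them all. An early dose labels about a third of ventricular myocardium but most of the atria and outflow tract, probably because of that rise. Ranking chambers by early-dose coverage would put the ventricles last. Dosing a day before T appears merely makes the label scarce, with no established gain in specificity.

I recommend ranking by the order in which chambers drop out as the gavage moves later, which requires no assumption about clearance. Define E0 by a two-hour mating, and stage parallel litters morphologically, since embryos of equal age vary. Include E6 plus 8 hours as a reference, then build a series around E7 plus 7 hours, when ventricles should be largely spared while atria and outflow tract still label. By E7 plus 11 hours, expect those to fall to a fifth or less. Add earlier intermediate times to try to resolve the two ventricles. Divide labelled by total myocardial area for each chamber, and make the comparisons within individual hearts.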